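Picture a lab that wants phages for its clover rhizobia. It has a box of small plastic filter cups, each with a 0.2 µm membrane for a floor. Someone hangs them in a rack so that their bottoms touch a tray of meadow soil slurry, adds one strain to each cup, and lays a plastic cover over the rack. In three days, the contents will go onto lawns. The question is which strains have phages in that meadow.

A quick reading of those lawns could mark strains as having no phages when the soil contains them. Each cup is a membrane-bottom well, and under a loose cover it can lose liquid that the slurry does not replace. Expect less phage from broth and possibly none from soft agar.

So you must seal the mouth of every cup. You may object that evaporation draws phages upward, but they get in without it. You may worry about oxygen, but even aerobes can yield phages under a seal.

Here is the sequence. Make sure nothing stands between membrane and slurry. Seed the hosts in medium with 1 mM CaCl2, near 10^5 CFU/mL for fast growers and more heavily for slow ones. Give each strain a broth cup and a 0.5% agar cup, since agar helps some phages. Now press adhesive PCR film around each entire rim, without loading the membrane. Don't substitute breathable film, which could still let liquid escape. Set the cups on the slurry, lid the tray, and wrap its joint with Parafilm. About 68 hours at 20 °C and 100 rpm is a reasonable starting point.

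To harvest, mix 100 µL of phage buffer into each agar cup. Move the enrichments to a fresh filter plate with its underdrain on, spin into a collection plate at 2,000 × g for 10 minutes, and assay for plaques.

The evidence for sealing is narrow, comes from plates, and does not separate evaporation from drainage. Rehearse with your own cups, therefore, over a known phage at 10^6 PFU/mL. Divide cup titre by reservoir titre. About one without hosts means passage, and far above one with hosts means amplification. Use the same rehearsal if sealed hosts grow badly or you cannot shake. Above all, check volumes before and after. If a cup has shrunk, repair its seal before believing its negative.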